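An enzymologist would naturally assume that replacing one of three cysteines holding an iron-sulfur cluster kills the enzyme. Yet chemically rebuilding the cluster can restore much of the activity, probably because excess iron and sulfur fill the weakened site.

Likewise, the antibacterial protein colicin N needs a surface sugar to make E. coli leak potassium, yet deleting an enzyme that supplies the sugar's precursor barely reduces leakage. Possibly enough receptor survives. In both cases, something merely weakened is counted as gone.

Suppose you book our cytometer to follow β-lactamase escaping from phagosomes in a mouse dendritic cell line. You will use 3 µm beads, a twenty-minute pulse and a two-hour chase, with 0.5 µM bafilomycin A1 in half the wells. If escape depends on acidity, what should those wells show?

Your prediction rests on an inhibitor delivering a true zero. Inhibited systems often keep some activity, and a sensitive response may need little more. Here the inhibited proton pump corresponds to the weakened enzyme, and leftover acidity to the surviving receptor. Escape could therefore look normal even if it needs acid.

This dose can leave slight acidification in dendritic cells, which probably explains why it can permit escape that ammonium chloride abolishes. Labs report mixed results, so check your line. Follow matching pHrodo beads throughout the chase, comparing treated cells with their own starting signal. Add wells containing the lowest ammonium chloride concentration that flattens this signal, and confirm that the reporter still works. Without those measurements, report unchanged escape only as suggesting that strong acidification is not required.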